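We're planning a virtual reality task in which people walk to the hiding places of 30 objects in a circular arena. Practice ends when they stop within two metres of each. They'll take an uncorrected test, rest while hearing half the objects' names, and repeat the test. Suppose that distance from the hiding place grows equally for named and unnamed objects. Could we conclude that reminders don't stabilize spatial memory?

That depends on where people are aiming when practice stops, and your pass mark leaves them plenty of room to settle on a wrong spot. Once an estimate is displaced from the truth, it can travel a long way around the true value while getting hardly any farther from it.

Imagine someone stopping 1.2 metres north of a hiding place, and later half a metre east of that first stop. Their error grows by just 10 centimetres. A spoken name carries no position, so it would probably preserve the spot they believed in, mistake included. Named objects could therefore stay put while the others wander, with similar errors in both sets, even after baseline adjustment. Personal offsets do persist in leniently trained screen tasks. In a walking task, that is a suspicion to check.

Before drawing your conclusion, measure how far apart each object's two stopping points are, leaving out likely first-test guesses. With conditions pooled, this drift should average less than final error for most participants if they retain their own versions of the places. If it doesn't, stay with error. Settle that before looking at the reminder effect.

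If the check passes, match named and unnamed objects on initial error and compare their drift within participants. Report both scores, using drift to say whether the memories held still and error to say whether they were right.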